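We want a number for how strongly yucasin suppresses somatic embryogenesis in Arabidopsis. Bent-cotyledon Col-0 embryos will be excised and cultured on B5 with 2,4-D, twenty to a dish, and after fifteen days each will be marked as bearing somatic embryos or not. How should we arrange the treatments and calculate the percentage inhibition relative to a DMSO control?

An explant is marked positive only if it survives and then forms embryos. With N plated, L alive at scoring and R of those responding, the observed response is

R/N = (L/N) × (R/L).

Comparing R/N between treatments thus mixes death with failure of embryogenesis. The response of living tissue is p = R/L, giving

Inhibition (%) = 100 × (1 − p on yucasin / p on DMSO).

When L is zero, p is undefined, although the raw counts would suggest complete inhibition. Expect exactly this if these embryos go onto yucasin as soon as they are excised, since they all die. After a day's preculture without it, enough live for an assay.

The design must therefore supply survivors and verify them at our dose. Split one batch into day 0 yucasin, day 1 yucasin at the same concentration, and matched DMSO. Give all three fresh dishes on day 1, and count living explants on days 7 and 15. If neither treated group survives, repeat with less inhibitor or a new stock. If only direct plating kills, adopt the preculture and calculate inhibition from the day 1 group.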